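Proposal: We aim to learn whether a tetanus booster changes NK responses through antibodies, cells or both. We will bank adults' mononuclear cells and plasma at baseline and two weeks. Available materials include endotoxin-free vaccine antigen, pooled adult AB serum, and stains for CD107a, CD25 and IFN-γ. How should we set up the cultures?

Review: Stray activation by endotoxin is unlikely with that antigen preparation. However, one of your supplements has an immune history of its own. A reagent that already contains what a treatment induces can make untreated samples look treated.

Most adults have tetanus IgG, so I suspect that the pool would raise baseline responses and make the booster seem ineffective. With influenza, pooled serum can leave CD107a and CD25 nearly unchanged by vaccination, and CD25 needs IgG and type I interferon but not detectably IL-2. Even there, laboratories' results differ.

Test this first by passing part of one lot through protein G and confirming depletion by ELISA. If pooled IgG contributes, both markers should fall. For cellular effects, compare visits by IFN-γ in 10% intact and depleted serum, stratified by cytomegalovirus status, and check its IL-2 dependence by neutralisation. For antibody effects, measure CD107a with paired plasma on the same baseline cells, separating vaccine formulations and assuming no direction beforehand.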